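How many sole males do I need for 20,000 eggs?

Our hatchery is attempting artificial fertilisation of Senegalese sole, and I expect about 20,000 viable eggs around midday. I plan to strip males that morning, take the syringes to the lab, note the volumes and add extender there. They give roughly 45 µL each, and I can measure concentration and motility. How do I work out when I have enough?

Stripping into an empty syringe and diluting in the lab loses some of the motile sperm you are trying to count. Urine is nearly impossible to keep out of sole milt and seems to set the sperm off early, so a short walk undiluted leaves fewer swimming at midday.

Start with 180 µL of modified Leibovitz at the tip of each syringe. Catch every drop in it, urine and all, mixing gently. Subtract 180 µL from the final volume to get the milt volume, top the extender up to four times that, and keep it chilled.

Strip as near midday as possible and check motility just before use. For each tube, multiply diluted volume by that tube's sperm concentration and motile fraction. At roughly 1,600 motile sperm per viable egg, you need enough males to total about 32 million.

That ratio rests on limited evidence with fresh gametes, so allow a margin and check your fertilisation rate. The known benefit of preloading is better motility, and milt diluted just after collection can still fertilise well if used fresh.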